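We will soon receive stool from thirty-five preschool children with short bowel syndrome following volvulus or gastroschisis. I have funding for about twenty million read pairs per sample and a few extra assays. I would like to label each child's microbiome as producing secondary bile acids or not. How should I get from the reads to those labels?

Spend the extra money measuring bile acids in a subset that includes non-producers, and check each bai gene against them. Avoid a majority vote, because baiA, baiB, baiCD, baiF and baiH appear in these children even with almost no product. Search at 80% identity using diverse references, including Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25. Narrow references miss carriers, while looser cutoffs can admit lookalikes. Start with baiE, treating baiG and baiI as nonessential support, and assign labels once it agrees with your measurements.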